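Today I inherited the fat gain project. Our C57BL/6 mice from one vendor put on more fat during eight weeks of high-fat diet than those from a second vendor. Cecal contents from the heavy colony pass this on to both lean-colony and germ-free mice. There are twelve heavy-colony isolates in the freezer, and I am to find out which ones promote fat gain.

My first thought was to dose lean-colony mice, but they responded to an entire community. One isolate might need companions absent from both them and germ-free mice. I should remove the trait from heavy-colony mice and see what brings it back.

I will pilot two weeks of vancomycin at 0.25 g/L in drinking water, sequencing to confirm that candidates drop while other residents survive. Fat accumulates slowly and this design is unproven for it, so suppression must last through dosing and all eight diet weeks. If no antibiotic manages that, I will use pools and leave-one-out mixtures in lean mice.

After withdrawal, each group gets one isolate for eight days. Daily, I will pellet 10 mL of a 48-hour anaerobic culture, resuspend it in 1 mL of saline, and gavage 200 µL per mouse. Then the diet starts.

My controls are heavy-colony mice given saline, either untreated or antibiotic-only, plus a treated group given all twelve. The fraction of fat gain restored is (isolate − antibiotic-only) / (untreated − antibiotic-only).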